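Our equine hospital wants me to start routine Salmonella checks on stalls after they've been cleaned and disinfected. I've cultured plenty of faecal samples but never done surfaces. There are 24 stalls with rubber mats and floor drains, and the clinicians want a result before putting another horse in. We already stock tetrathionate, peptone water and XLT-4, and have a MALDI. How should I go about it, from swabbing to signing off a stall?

1. Once the stall is dry, wipe mats, seams, undersides, walls and feeders with neutralising buffer sponges. Sponge the drain last, separately, and change gloves between stalls.
2. Incubate each in 100 mL buffered peptone water at 37°C for 18 to 24 hours, alongside blank and positive controls.
3. Transfer 1 mL into 10 mL tetrathionate with iodine for 24 hours at 42°C.
4. Streak onto XLT-4, incubate at 37°C, and read at 24 and 48 hours.
5. Subculture suspects to blood agar for MALDI, saving isolates for serotyping.
6. Sign off when all samples are negative and controls pass. Otherwise, reclean, including under the mats, and resample.

Warn the clinicians that negatives take four days. If space is tight, hold only stalls that housed positive, diarrhoeic or colic cases.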